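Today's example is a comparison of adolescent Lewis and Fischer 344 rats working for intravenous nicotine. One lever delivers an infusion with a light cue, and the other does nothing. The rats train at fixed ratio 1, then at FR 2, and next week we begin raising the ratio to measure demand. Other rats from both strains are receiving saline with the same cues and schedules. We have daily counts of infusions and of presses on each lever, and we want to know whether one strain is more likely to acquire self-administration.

Most people would classify the rats after FR 2 and drop every failure. But think about a rat that takes plenty of nicotine while pressing both levers equally. When infusions are cheap, it may have little need to choose, and it may start favoring the active lever once the price rises. If one strain has more such rats, dropping them exaggerates the strain difference and leaves you measuring demand only in early discriminators.

So write down these rules beforehand. From session three, score each rolling three-session window on two criteria. Active presses must average at least twice inactive presses, and mean infusions must exceed the upper 95% confidence limit for that strain's saline controls in the same sessions. That limit is mean + t × SD/√n, with n controls and n − 1 degrees of freedom. Don't borrow a cutoff, because rats can earn many saline infusions in a long session.

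After FR 2, check catheters and exclude rats whose catheters have failed. Advance those meeting both criteria. Now comes the step that matters most: also advance those that pass on intake and fail only on lever preference. If they reach 2:1 during escalation, over a window you chose in advance, count them as late acquirers and keep their demand data. Don't retest intake, since consumption falls with price. Rats with low intake and rats that never discriminate are non-acquirers.

Report acquisition after FR 1, after FR 2, and with late acquirers added. Then tabulate which criterion each rat failed, compare demand with and without late acquirers, and compare intake in all rats and in acquirers alone. Score the saline rats too, to gauge false positives.

The evidence for this is thin, and practice, drug exposure and age all rise with the ratio. A closing gap may mean delayed discrimination, but it doesn't prove the strains equivalent. If your question is speed of acquisition, keep the early classification.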